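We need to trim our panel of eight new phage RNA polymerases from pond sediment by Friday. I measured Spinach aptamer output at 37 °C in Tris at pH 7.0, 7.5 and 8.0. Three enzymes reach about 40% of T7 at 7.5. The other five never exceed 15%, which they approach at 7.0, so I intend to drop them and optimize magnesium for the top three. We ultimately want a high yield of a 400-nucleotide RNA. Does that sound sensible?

Your five weak enzymes do best at the lowest pH you tried, so you have not located their optima. Polymerases like these can rise abruptly near 6.5, to roughly two to six times their output in T7 buffer, with little of that visible at 7.0. How often this happens is poorly known, so test it before Friday.

Run all eight and T7 from pH 6 to 9 in half-unit increments, extending past any winning edge. If time is short, do 6.5 and 7.5 first. Tris is unsuitable below 7, so use 40 mM MES there and HEPES at 7.0–8.0, with one overlapping pH as a control. Check each complete mix at 37 °C. Also verify each promoter against a consensus from several genes of its own phage.

Acidity affects Spinach, so read samples diluted into a single neutral dye buffer. Compare each enzyme's background-corrected maximum with T7's, then work on promoter, temperature and magnesium. Make the final cut using the purified mass of your 400-nucleotide RNA multiplied by its intact fraction on a denaturing gel.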